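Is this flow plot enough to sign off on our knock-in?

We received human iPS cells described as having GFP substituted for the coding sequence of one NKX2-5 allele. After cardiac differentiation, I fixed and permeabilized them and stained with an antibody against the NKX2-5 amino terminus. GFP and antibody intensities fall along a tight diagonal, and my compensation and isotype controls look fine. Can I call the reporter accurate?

Best answer: Not yet. Any amino-terminal NKX2-5 left fused to GFP could bind your antibody, giving that diagonal because both channels measure one molecule. Your controls cannot exclude this. Image stained reporter and parental cells after differentiation, since cytoplasmic signal tracking GFP is suspicious for a nuclear protein. Sequence across the insertion's upstream junction and check for in-frame immunogen residues. If present, express the fusion in unrelated cells and stain it. Should it react, repeat your cytometry with a validated antibody against a region the fusion lacks. With no shared epitopes and normal localization, your original comparison stands.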